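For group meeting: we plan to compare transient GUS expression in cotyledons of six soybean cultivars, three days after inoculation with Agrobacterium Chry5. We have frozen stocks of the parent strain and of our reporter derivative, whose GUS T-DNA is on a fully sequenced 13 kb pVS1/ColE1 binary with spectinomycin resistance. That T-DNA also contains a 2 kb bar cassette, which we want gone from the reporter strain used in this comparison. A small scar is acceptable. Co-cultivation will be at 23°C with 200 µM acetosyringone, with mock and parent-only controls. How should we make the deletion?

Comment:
We could picture this as allelic exchange in Chry5, but the bar cassette sits on a 13 kb binary that replicates independently and in several copies. Editing it there would mean sorting out mixtures of edited and unedited plasmids. The ColE1 origin lets us handle the same molecule in E. coli, and we still have the parent strain to receive it, so there is nothing to cure.

If no purified binary is left in the freezer, can we get it back? Agrobacterium minipreps tend to be poor and carry other DNA along, but we only need enough for one E. coli transformation. Spectinomycin will select the binary, while the large resident plasmids won't be propagated. With the full sequence available, we can then amplify outwards from the cassette and close the remaining 11 kb, which is comfortable for a proofreading polymerase. Using the E. coli prep as template also gives us the Dam methylation that DpnI needs to remove it.

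What else might leave with bar? These cassettes often lie beside a border and can share promoter or terminator sequences with the reporter. We can place the primers in unique sequence and keep both borders and the whole GUS unit. Losing herbicide resistance costs us nothing in a three-day assay without plant selection, and bacterial selection is unaffected.

Would the rebuilt strain deliver DNA differently? Its virulence functions come from the Chry5 parent, and our existing derivative already shows that this background maintains the vector. A shorter T-DNA or the loss of a neighbouring enhancer might shift absolute GUS expression, but all six cultivars will receive the same construct under the same conditions, so the comparison holds.

We'll therefore delete bar by inverse PCR, treat with DpnI, recircularise and recover the plasmid in E. coli, then electroporate it into fresh parent Chry5. Our one check is to sequence the whole plasmid before that last transfer. This is very likely to work within about two weeks.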